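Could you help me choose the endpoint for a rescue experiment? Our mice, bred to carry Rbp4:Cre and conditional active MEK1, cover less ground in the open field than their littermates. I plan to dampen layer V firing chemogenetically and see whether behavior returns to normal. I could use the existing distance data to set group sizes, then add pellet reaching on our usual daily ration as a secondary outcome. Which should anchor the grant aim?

Don't anchor it on distance yet. Rbp4:Cre also activates MEK1 in liver and enlarges it, so the inactivity could be systemic and beyond any cortical rescue. That possibility is untested. First see whether local cortical delivery of Cre-dependent MEK1 reproduces the deficit, and size the rescue from that result.

Drop the ration too, since even mild restriction can kill these mutants. Withhold chow from every group for just 2-4 hours, starting with two, before one daily 5-minute reaching session. Feed freely otherwise, and establish that a reaching deficit exists before proposing to rescue it.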